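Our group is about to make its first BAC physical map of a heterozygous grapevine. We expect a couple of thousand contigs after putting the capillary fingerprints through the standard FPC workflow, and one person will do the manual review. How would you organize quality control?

Base the review on independent anchors, such as mapped markers or BAC end sequences. Contigs can fuse different chromosomes before end-merging, keep many questionable (Q) clones through DQing and withstand a 1e-60 rebuild. Clean merges and stability therefore don't prove them sound.

The value of Q fraction varies between labs, so compare your contigs at about 20% Q or higher with low-Q contigs of comparable size and anchor count. If they are clearly more often chimeric, try reviewing them first. Otherwise, screen broadly. Make every cut on anchor evidence.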